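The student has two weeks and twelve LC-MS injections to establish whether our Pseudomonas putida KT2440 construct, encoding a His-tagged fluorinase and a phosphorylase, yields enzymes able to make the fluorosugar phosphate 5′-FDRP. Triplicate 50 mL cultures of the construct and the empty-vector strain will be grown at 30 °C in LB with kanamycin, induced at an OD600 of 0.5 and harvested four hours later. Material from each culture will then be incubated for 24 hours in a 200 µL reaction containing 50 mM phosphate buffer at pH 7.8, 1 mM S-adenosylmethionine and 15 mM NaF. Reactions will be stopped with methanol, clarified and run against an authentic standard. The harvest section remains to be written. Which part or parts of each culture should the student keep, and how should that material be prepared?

We need both enzymes in the same tube, since the fluorinase makes 5′-fluorodeoxyadenosine from SAM and fluoride, and the phosphorylase converts that to 5′-FDRP. Where will they be? Both are normally cytoplasmic, no secretion signal is described, and we wouldn't expect much lysis four hours after induction. Nor should the medium hold product, because the cultures receive no added fluoride. That points us to the cells.

Could we use them intact? SAM enters poorly, fluoride is exported, and a blank result might only reflect access. Nickel purification would remove background, but could discard the phosphorylase unless it is also tagged. A soluble extract avoids both problems.

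Now, could an extract give us a misleading peak? Host compounds of similar mass should appear in the empty-vector samples, and the standard gives us a retention time. A host enzyme might assist the second step, so we would be showing that the construct's extract makes the product, which is enough for this first test. Could we miss real product? Phosphatases might consume it, although phosphate and fluoride inhibit many of them. Those same salts could suppress ionization of a polar sugar phosphate, which a clean standard wouldn't reveal. Six samples, a standard and a blank leave us four injections, so that is cheap to check.

We can be quite confident in keeping only the cell pellets. We'll spin each culture cold, discard the medium, wash, and resuspend in about 1 to 2 mL of the reaction's phosphate buffer. We'll then sonicate on ice, spin out the debris, and use the fresh, clarified extracts at equal total protein. One spare injection should go to a stopped empty-vector reaction spiked with standard, so we know we can see the product in that mixture.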